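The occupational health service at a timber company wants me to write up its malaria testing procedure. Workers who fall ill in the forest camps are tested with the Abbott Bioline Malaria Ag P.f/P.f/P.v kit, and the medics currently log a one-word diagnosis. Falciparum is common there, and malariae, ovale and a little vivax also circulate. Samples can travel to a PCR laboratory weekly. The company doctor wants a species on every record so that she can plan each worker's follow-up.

The decision that matters most is what the medics write when only T2, the falciparum pLDH line, appears. They will naturally write falciparum. Yet this seems to be the usual result for malariae and ovale, probably through shared pLDH epitopes, while falciparum normally shows the HRP2 line too. Even a provisional falciparum label could cost a worker with ovale his relapse prevention. My procedure will run as follows.

1. For each valid test, we log T1 (HRP2), T2 and T3 (vivax pLDH) separately, and take a dried blood spot before treatment.
2. We enter T2 alone as "malaria positive, species unresolved". It counts as malaria, but joins the falciparum tally only after confirmation.
3. We enter T1, with or without T2, as falciparum, and T3 alone as vivax. Coinfection remains possible, and a negative test can miss malariae or ovale.
4. We ignore line darkness when assigning species, since malariae can give a strong T2.
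5. We treat unresolved cases promptly under national guidelines, covering possible falciparum.
6. We resolve them by four-species PCR or expert microscopy, and recall workers with ovale to assess relapse prevention. Only PCR-confirmed falciparum is investigated for hrp2/3 deletions.

To show the doctor what is at stake, I can estimate the falciparum share of lone T2 results as dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum giving only T2.

Those coefficients rest on little evidence, particularly for ovale, and laboratories have not all seen the same behaviour. Light infections may also cross-react less often. I will therefore tabulate our patterns against PCR, substitute our own rates, and calculate specificity for each non-target species, because pooling with vivax could hide the problem. Wherever confirmation is missing, I will report falciparum positivity both without and with the unresolved cases. A change of product would need fresh validation.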